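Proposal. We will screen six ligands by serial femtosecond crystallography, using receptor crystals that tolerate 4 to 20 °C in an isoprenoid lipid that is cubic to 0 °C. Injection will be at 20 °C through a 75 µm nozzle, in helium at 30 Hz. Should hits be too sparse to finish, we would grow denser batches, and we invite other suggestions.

Review. This fallback treats the sampled volume as fixed by the hardware. Yet an extruded material's width also depends on its consistency, so the number of particles in a beam can change without any change in concentration. Your lipid's consistency can be adjusted through temperature, and overlooking that could cost you a needless round of purification.

Try 4 °C first. Such a stream can widen and hang in lumps under the pulses instead of breaking off, probably because it stiffens. Support is limited, but the longer path can roughly double hits with the same nozzle. Expect a smaller fraction to index, likely from overlaps, but more indexed frames in total. Pilot one complex at both temperatures, filming with the beam on, and move the whole screen to 4 °C if indexed frames per collected frame rise and resolution holds.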